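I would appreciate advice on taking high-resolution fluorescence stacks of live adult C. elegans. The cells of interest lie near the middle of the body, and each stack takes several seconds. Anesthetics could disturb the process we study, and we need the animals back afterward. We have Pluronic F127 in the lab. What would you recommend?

The usual approach is to embed worms in 30% F127 and trust the gel, but adults crawl through it at around 120 µm per five seconds. Even 40 µm spacers leave about 24 µm. To reach 1–2 µm, flatten them to half their diameter or slightly less so that the glass grips them.

1. For adults 60–80 µm wide, add uniform 30 µm polystyrene beads to 30% w/v F127 at 4°C. Avoid 15 µm beads, which burst adults.
2. Place about ten worms in 10 µL of buffer, and spread cold suspension around them and on a coverslip.
3. Within two minutes, press the coverslip evenly down to one bead layer. Let it set near 25°C.
4. Track landmarks in several animals at your stack interval, since experience elsewhere is mixed. The nose will keep moving, but mid-body shifts of tens of microns suggest an oversized gap.
5. Finish within ten minutes, which adults tolerate well. Lift the coverslip, wash them out with buffer, and compare their thrashing with that of unmounted animals.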